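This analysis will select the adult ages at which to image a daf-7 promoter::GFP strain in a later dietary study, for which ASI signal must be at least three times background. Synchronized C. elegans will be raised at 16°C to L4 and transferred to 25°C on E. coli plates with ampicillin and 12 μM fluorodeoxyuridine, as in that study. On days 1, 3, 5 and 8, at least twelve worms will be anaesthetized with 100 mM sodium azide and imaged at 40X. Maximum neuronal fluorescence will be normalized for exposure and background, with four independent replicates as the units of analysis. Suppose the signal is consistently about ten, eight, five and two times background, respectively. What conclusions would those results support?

Let's follow the worm. It moves from 16°C to 25°C at L4, then spends days feeding and ageing on fluorodeoxyuridine. Warmth and food can alter daf-7 expression, but the later study uses the same conditions, so this is the state we want to measure.

Next it is picked into azide, respiration stalls, and it stops moving within minutes. Could that change the signal? Its GFP accumulated over many hours, so a brief transcriptional response adds almost nothing. A long wait could acidify the neurons and dim GFP, but disqualifying day 5 or rescuing day 8 needs an error of roughly 40 to 50%. That is unlikely with prompt imaging, and the later worms will be mounted the same way.

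The decline might also reflect transgene silencing or GFP turnover instead of endogenous daf-7. However, we are asking when this reporter is bright enough, and that answer holds whatever causes the fading.

We can therefore conclude that the signal falls with age, that days 1, 3 and 5 meet the threefold criterion, and that day 8 fails. We should image on days 1, 3 and 5, with day 5 the latest validated age and the one with least room for diet-induced dimming.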